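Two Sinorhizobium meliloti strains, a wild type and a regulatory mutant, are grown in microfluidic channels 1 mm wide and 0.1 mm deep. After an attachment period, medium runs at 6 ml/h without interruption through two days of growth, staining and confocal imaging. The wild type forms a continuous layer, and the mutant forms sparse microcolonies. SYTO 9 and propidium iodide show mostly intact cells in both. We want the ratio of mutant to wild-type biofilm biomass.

An image records attached biomass A plus any loose biomass L that the flow has failed to remove. The measured ratio is therefore (A + L) for the mutant divided by (A + L) for the wild type. When the mutant's A is small, even a modest L hides much of its defect. This happens in deep, slowly fed channels with wall shear near 1 mPa, which need an identical faster flush before imaging.

Whether L matters here follows from the shear, approximately 6μQ/(wh²). Take viscosity μ as 0.001 Pa·s, flow Q as 1.67 × 10⁻⁹ m³/s, width w as 0.001 m and depth h as 0.0001 m. The result is about 1 Pa, a thousand times the troublesome level, and it acted throughout growth and imaging. Unattached cells have been swept out continuously, so L is negligible and an added flush is unnecessary. The staining also shows that the microcolonies are largely intact cells.

Proceed with the usual analysis. Threshold all stacks consistently, average the biomass within each channel, and divide the mutant mean by the wild-type mean. Report this ratio with its uncertainty across independent runs and the flow conditions used.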